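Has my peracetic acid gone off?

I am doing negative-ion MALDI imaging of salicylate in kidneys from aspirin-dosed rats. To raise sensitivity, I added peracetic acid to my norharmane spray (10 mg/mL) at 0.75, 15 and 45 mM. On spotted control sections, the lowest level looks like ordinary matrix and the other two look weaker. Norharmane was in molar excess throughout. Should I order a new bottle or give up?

Your series jumps from 0.75 to 15 mM, and the useful range lies inside that gap. A good bottle would produce the same pattern. Around 5 mM you can hope for about twice the signal, but 1 mM barely helps and 10 mM already suppresses it. Keeping norharmane in excess does not protect you, probably because the additive spoils crystallization long before the molarities meet.

Repeat with 2, 3.5, 5 and 7 mM alongside ordinary matrix. For each, prepare three undosed kidney sections with equal dried droplets of 1 mM salicylate. After spraying, divide the average droplet intensity at m/z 137.02 by the ordinary-matrix value.

Put the slides under a polarizing microscope too, including your old ones, and look at the kidney itself. An overdose tends to leave big, irregular crystals. You want a fine, continuous layer together with an increase larger than your replicate spread. When two levels perform alike, choose the lower, since the decline above the peak is steep.

The exact peak has not been well mapped, so let those neighboring levels decide it for your sprayer.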